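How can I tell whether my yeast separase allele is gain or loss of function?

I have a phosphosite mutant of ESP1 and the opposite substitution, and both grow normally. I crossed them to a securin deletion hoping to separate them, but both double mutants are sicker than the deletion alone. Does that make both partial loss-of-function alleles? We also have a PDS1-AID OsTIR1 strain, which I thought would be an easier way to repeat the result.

Best answer: Your cross cannot give a direction. Securin both inhibits separase and helps it enter the nucleus and become active, so opposite changes can each aggravate pds1Δ.

Use the degron, but expect different biology. Deletion delays anaphase, whereas depletion can leave roughly 10–20% of securin and bring anaphase forward. The likely, unproven explanation is that the remnant activates separase but fails to restrain it.

1. Put wild-type ESP1 and both substitutions into the degron background. Measure remaining securin across a synchronous cycle.
2. Spot serial dilutions at 25°C with and without 500 µM indole-3-acetic acid. Adjust the dose until the control is sick but scorable.
3. Above all, compare a centromeric wild-type ESP1 plasmid against empty vector. **If extra ESP1 is harmful on auxin, healthier mutants have less activity and sicker mutants have more.** Suppression by poorly cleaved cohesin lacking its Polo sites supports this. If extra ESP1 rescues, drop the rule, and if it has no effect, you have no calibration.
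4. Test each allele beside a wild-type copy, using plasmids and heterozygous diploids homozygous for the degron. Harm should rise from weak to wild-type to hyperactive. Either mutant can be semi-dominant, so dominance doesn't prove gain of function.
5. Add auxin 30 minutes before G1 release and image labelled spindle poles every minute. Elongation is premature if spindles pass 2 µm within 10 minutes of pole separation and 2.5 µm within 15. Settle disagreements by looking for a metaphase plateau. Hyperactivity should make premature elongation commoner.
6. Measure Smc3-GFP between poles under 2 µm apart. Normal signal is about 1.5 times nuclear background, and excess activity lowers it. Bulk cleavage and arm separation can miss the difference.

Support comes only from phosphosite alleles in one background at 25°C, so repeat step 3 whenever conditions change. None of this measures catalytic rate.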